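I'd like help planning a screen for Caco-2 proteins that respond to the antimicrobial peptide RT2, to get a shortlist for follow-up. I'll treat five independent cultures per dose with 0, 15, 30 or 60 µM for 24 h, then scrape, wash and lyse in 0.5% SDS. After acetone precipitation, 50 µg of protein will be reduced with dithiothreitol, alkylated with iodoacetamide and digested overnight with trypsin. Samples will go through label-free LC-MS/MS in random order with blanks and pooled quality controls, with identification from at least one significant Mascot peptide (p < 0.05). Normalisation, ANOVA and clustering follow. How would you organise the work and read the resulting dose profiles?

If your shortlist failed in follow-up despite clean blanks and tight pooled controls, I would first ask whether the measurement invented the trends. That is unlikely across the board, because drift and sampling noise would have to line up with dose across twenty randomised samples. Those controls cannot see a real signal given the wrong name, though. Mascot's threshold doesn't control protein-level error, so use a decoy search at 1% false discovery rate and flag single-peptide hits. Include bovine serum proteins and RT2 in the database.

The other blind spot is harvest. A membrane-active peptide could make cells leak or detach, and equal protein loading would conceal the loss. This would need appreciable injury, most plausibly at 60 µM, so measure viability and LDH release in parallel wells. Rinse the monolayers before scraping so that you don't wash away cytosol. A broad fall in soluble proteins alongside LDH release would point to damage.

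With that, I would go ahead. Process five blocks, each containing all four doses, redissolve the acetone pellets thoroughly, and inject the pool every five or so runs. Analyse normalised log intensities with block in the ANOVA, correct for multiple testing, and cluster only the proteins that pass. List on/off detections separately instead of filling them with zeros. Prioritise graded or plateauing changes of roughly 1.5-fold or more, supported by at least two agreeing peptides and beginning where cells remain healthy. Read these as real abundance responses, rank changes confined to a toxic dose as probable general stress, and confirm your leaders by targeted MS or immunoblot.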